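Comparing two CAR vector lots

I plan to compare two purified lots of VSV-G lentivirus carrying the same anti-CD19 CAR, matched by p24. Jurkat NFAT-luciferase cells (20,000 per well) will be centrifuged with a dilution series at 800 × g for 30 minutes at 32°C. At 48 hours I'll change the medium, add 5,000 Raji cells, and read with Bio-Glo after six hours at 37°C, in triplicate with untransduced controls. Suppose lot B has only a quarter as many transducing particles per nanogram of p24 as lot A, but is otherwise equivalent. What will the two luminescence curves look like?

The signal depends on how many Jurkat cells express the CAR and engage CD19 on Raji cells. Could particle exposure itself drive the reporter, making p24-matched lots look alike? That would require sustained calcium and NFAT signalling, which purified VSV-G particles do not appreciably provide, particularly two days later and after a medium change. Raji cells alone also stimulate Jurkat cells very little without a matching receptor or superantigen.

Luminescence will therefore follow functional dose. Plotted against log p24, both curves will rise from the untransduced background with the same shape towards the same plateau, but lot B's will lie about fourfold (0.6 log units) to the right, with four times the EC50.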